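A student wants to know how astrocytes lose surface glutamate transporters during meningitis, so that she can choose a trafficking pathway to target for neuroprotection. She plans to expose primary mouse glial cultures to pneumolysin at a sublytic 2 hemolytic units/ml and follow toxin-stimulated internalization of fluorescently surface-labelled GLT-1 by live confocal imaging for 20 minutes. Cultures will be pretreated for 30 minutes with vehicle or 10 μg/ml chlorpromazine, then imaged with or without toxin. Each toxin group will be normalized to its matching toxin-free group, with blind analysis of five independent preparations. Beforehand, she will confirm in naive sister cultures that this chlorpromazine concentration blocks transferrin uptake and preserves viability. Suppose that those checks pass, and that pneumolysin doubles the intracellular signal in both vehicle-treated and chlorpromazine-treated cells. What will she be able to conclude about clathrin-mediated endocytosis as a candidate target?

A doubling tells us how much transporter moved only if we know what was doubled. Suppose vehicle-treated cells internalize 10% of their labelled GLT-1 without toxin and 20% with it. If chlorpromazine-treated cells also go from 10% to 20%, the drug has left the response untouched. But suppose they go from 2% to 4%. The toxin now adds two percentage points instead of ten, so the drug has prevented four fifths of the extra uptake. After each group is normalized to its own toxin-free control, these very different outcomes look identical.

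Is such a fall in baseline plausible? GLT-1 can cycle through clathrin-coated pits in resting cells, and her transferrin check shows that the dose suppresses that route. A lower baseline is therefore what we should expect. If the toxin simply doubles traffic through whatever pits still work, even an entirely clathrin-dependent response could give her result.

Her raw images can settle the baselines, but would even equal increments exclude clathrin? Only if the cells given both agents were as intact as the rest. Viability was checked with chlorpromazine alone, and the dose is called sublytic for toxin alone. Chlorpromazine accumulates in membranes, where pneumolysin forms its pores, so together they could injure cells that tolerate either one. Extra injury could raise the intracellular signal through leakage or membrane repair, replacing whatever uptake the drug had blocked. Normalizing to chlorpromazine alone would not remove an effect that needs both agents.

She therefore cannot yet discard clathrin, and can say only that the drug did not reduce the fold response at this toxin dose. She should count propidium iodide positive cells in all four groups over the same 20 minutes, and repeat the comparison at lower toxin doses that still stimulate uptake. Inhibition that appears where the combination adds no damage would keep clathrin as a candidate, while undiminished uptake in intact cells would begin to favour another route.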